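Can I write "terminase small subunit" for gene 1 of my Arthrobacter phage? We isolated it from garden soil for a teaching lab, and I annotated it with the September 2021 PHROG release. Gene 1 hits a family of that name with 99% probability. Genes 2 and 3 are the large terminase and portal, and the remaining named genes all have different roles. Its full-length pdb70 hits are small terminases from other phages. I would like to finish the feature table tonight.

Copying the best hit's name is the usual approach, and its flaw is that a strong score establishes membership without testing the name. That matters when a role is duplicated and both neighbors and structure point elsewhere. In Kuttervirus, phrog_800 gives a second "small terminase", far from the usual pair, whose context and structural matches justify relabelling it a putative deoxynucleoside kinase.

Your gene is the only candidate, sits beside the large subunit and matches small terminase structures throughout. Nothing contradicts the label, so enter "terminase small subunit" and finish your table.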